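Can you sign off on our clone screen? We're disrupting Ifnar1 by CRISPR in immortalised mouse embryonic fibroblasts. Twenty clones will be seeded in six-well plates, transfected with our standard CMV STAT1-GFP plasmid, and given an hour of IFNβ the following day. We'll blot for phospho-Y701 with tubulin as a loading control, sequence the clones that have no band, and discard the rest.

Your sorting rule assumes that an artificially abundant target still obeys its receptor. Proteins expressed well beyond their usual amount can be activated by other means, so removing the receptor need not remove the signal. Here a true knockout could display phosphorylated STAT1-GFP, be labelled unedited, and go in the bin. You could lose every good clone and blame the guide RNA.

Specifically, Y701 of transiently overexpressed STAT1 can be phosphorylated in fibroblasts with no IFNAR1 at all. Labs differ in whether they see interferon-independent background, and no one knows what decides it, so I wouldn't run this as written.

The simplest repair is to skip the transfection. Split each clone into an untreated well and an IFNβ well, and blot endogenous phospho-Y701 and total STAT1, with parental cells and a confirmed knockout alongside. Keep clones whose phospho-to-total ratio stays flat while the parental ratio rises sharply. If you must use the plasmid, first try it on those two reference lines, with and without IFNβ, and discard nothing until you know that it tells them apart.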